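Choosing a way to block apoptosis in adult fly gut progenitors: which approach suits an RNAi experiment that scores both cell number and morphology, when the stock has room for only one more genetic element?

I'd use UAS-p35. It is a single insertion that inhibits the effector caspases DrICE and Dcp-1, comes on the second or third chromosome, and switches on alongside your hairpin. With esg-ts, raise flies at 18°C, shift adults at three to five days old to 29°C, and score after seven to ten days.

Its drawback is that Dronc stays active, so rescued cells can become "undead", signalling to neighbours to divide and sometimes changing shape. If you see excess mitoses or numbers overshooting the control, switch to UAS-DIAP1, which also inhibits Dronc, although strong Reaper or Hid induction can overwhelm it. Start with DIAP1 if you already know your knockdown activates JNK. DIAP1 can itself enlarge stem cells without changing their number, and p35 may not be neutral either, so judge enlargement against the blocker alone. Dronc RNAi is another option but may be incomplete, and heterozygous H99 is too weak to rely on.

Compare driver alone, blocker alone, RNAi plus blocker, and RNAi plus UAS-lacZ to control for Gal4 dilution. Confirm protection with TUNEL, since cleaved caspase staining can persist with p35. Score number, area and shape separately in the same region of 10 to 15 guts per genotype, because cells kept alive can remain abnormal. Larger stem cells tend to be more convoluted, so if areas differ between genotypes, also compare shape among cells of similar size.

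You can save room by putting the blocker in the RNAi parent and leaving the driver stock untouched.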